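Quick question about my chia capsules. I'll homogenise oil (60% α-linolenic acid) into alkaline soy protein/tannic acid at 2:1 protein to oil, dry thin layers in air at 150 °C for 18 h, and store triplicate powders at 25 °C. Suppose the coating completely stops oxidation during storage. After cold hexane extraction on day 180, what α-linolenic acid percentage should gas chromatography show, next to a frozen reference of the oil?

I'd expect well below the 60% in your frozen reference, though I can't give a reliable figure. Perfect protection during storage only preserves whatever survives manufacture.

Could making the capsules really do that much damage? Brief homogenisation in alkali probably wouldn't. Nor would ordinary spray-drying, where droplets spend seconds in hot air and evaporation keeps them cool. But you have thin layers at 150 °C for 18 hours. Once the water has gone, they will sit near oven temperature for most of that time, with a large surface exposed to oxygen. Chia oil oxidises within hours even at around 100 °C, and α-linolenic acid, with its three double bonds, goes fastest. Tannic acid and the protein may delay that, but I wouldn't expect them to hold it off through such a bake.

The extracted oil should therefore be depleted in α-linolenic acid and relatively richer in palmitic, stearic and oleic acids. Some will have polymerised or bound to protein, and cold hexane mainly recovers surface oil from intact capsules, so recovery may be poor too. Under your assumption, day 180 should match freshly dried powder.

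I'd switch to freeze-drying or spray-drying, break the capsules open for extraction, and run a day-zero sample with an internal standard. Compare day zero with the frozen oil to measure processing loss, then day 180 with day zero to judge the coating.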